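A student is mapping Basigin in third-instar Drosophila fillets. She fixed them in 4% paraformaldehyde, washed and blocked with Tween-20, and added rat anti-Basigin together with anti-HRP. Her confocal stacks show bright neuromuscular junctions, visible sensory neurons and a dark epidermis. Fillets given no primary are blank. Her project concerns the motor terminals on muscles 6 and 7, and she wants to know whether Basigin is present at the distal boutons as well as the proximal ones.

Start from what produces a bright pixel. The protein must be present, and its epitope must be recognizable when the antibody arrives. If fixation comes first, the image shows only the protein that can still be bound afterward, and that share can differ between tissues.

It follows that a staining order has to be judged in the tissue being scored. With rat anti-Basigin, fixing first can leave the epidermis blank while neurons and junctions label well. A question about the epidermis would therefore call for 15 minutes of primary antibody on the live fillet before fixation.

Here the structures being scored are motor terminals, where Basigin remains detectable after fixation. The student has also used Tween-20, which this antibody is reported to need in place of Triton X-100. Her existing preparation is adequate.

She should outline boutons in the HRP channel, classify them as proximal or distal, and compare their Basigin signal with the no-primary background at identical settings. She can report that result as usual, drawing no conclusion from the dark epidermis.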